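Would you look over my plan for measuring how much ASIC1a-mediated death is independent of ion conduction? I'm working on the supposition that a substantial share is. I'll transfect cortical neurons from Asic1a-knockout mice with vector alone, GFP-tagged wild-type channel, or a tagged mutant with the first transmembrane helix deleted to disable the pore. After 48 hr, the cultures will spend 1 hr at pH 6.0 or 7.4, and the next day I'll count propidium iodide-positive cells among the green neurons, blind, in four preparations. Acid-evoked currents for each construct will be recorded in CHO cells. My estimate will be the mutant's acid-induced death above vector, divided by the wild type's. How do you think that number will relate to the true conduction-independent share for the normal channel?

Your ratio works only if the mutant loses conduction while keeping everything else, so the first question is what else that helix does. ASIC1a has cytoplasmic termini and no cleavable signal peptide. Its first transmembrane helix is the signal anchor that directs the large acid-sensing domain into the ER lumen, and hence eventually outside the cell. Without it, that domain will probably remain on the cytoplasmic side, lacking its glycans and disulfides, and the protein will be misfolded, retained or degraded. The helix also helps couple proton binding to movements on the cytoplasmic side, which conduction-independent signalling would presumably need.

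This is likely to remove nearly all acid sensing, and your controls would not reveal it. A flat CHO recording looks the same for a blocked pore and an absent channel, while green fluorescence shows only that the tag was made. Misfolded protein could sensitise neurons to acid, but that would tell you nothing about the normal channel.

The label brings a smaller problem. Acid quenching of GFP will have reversed by the next day, but dead neurons can detach or lose fluorescence, especially the soluble GFP I assume marks your vector control. That could distort the percentages, so identify green neurons before treatment and follow the same fields. It would not restore the mutant's missing response.

I expect your number to be near zero and, if your supposition is right, to badly underestimate the true share. You would get that result whether or not conduction-independent death exists. Use a full-length channel with pore-disabling point substitutions instead, and confirm both absent current and surface expression comparable to wild type, ideally in neurons, by biotinylation or live staining of an extracellular epitope. As an independent check, test wild-type killing with permeant sodium and calcium replaced, using matched vector and pH 7.4 controls.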